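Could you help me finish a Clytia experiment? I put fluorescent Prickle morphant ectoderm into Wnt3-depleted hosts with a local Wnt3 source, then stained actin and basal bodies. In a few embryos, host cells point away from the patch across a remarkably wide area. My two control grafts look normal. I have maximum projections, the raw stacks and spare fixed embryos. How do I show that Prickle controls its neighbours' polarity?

First find out whether those striking grafts healed flat. One that has not fully integrated can behave as an aboral pole regardless of Prickle, and the host relays that orientation a long way. Strain or altered adhesion is the likely cause, though that is an inference. Here is what I would do.

1. Put aside the projections, which hide height. Reslice the actin stacks into side views, and image your spare embryos uncompressed if the originals were squashed or too shallow.
2. Ask a colleague who has not seen the basal bodies to mark any protrusion, radial rosette, or smooth boundary wrapped in elongated host and donor cells. Use ungrafted epithelium to define normal height and shape.
3. Base your claim only on flush, unmarked grafts. Describe the others separately, with their frequency in each treatment, since losing Prickle might hinder healing.
4. Add controls that are identical except for the knockdown. Two can easily miss an occasional failure.
5. Measure how far each patch lies from the Wnt3 source. A nearby source can conceal reversal, so normal polarity there tells you little.
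6. Take atan2(Δy, Δx) from each apical centroid to its basal body, which normally points orally. List offsets under 1 µm separately as unpolarised. Compare circular means and spreads inside the patch and on its oral, lateral and aboral sides, counting each embryo once.
7. Read the flanks along with the border and tissue shape. False poles give a radial field running smoothly into the graft. Strabismus or Flamingo loss leaves oral and lateral neighbours normal, while polarity bends around the patch and reverses aborally. Reversal alone fits either explanation.
8. Inject morpholino plus tracer into one blastomere at about 16 cells, and see whether the effect persists in flat tissue without surgery.

Those knockdown patterns are thinly documented, and Prickle need not follow them. If your pole appears around well-integrated grafts and is absent from adequate controls, it may be real.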